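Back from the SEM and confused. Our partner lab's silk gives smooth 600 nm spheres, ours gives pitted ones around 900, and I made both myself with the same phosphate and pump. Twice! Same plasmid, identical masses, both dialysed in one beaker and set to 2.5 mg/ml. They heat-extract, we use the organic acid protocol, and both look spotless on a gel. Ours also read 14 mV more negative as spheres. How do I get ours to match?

Try precipitating your silk and redissolving it in guanidine. Your controls point to purification history, and my best bet is that acid extraction leaves more beta-sheet or aggregates. These can survive dialysis and may hinder packing, giving larger, porous, more negative spheres. The other candidate is unequal carryover of nucleic acid or endotoxin, which are negative, stay inside dialysis tubing and don't show with Coomassie.

First compare both solutions by UV, DLS and, for folding, circular dichroism at a matched 1 mg/ml. A higher A260/A280 in yours suggests nucleic acid, while larger species with matching UV spectra suggest aggregates. Then precipitate a few milligrams of each with 20% ammonium sulfate, dissolve in 6 M guanidine thiocyanate, dialyse together against 10 mM Tris at pH 7.5, spin and make spheres alongside untreated controls. Keep the time after dialysis equal, since silk solutions age.

Size and surface will probably converge, but charge is less certain. Add that step provided the spheres are the ones you want, and recheck any cationic drug loading, which may fall. If yours stay more negative, assay endotoxin and try nuclease followed by anion exchange. Screen by sphere size and zeta potential before booking more SEM time.

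Should neither work, the surest way is to adopt their heat extraction, including the final precipitation and dissolving steps. Split one of your cell pastes between the two protocols and have your partners do the same, which separates extraction from culture differences. Lower protein concentration or faster mixing may get you to 600 nm, but probably won't fix the pits or charge.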